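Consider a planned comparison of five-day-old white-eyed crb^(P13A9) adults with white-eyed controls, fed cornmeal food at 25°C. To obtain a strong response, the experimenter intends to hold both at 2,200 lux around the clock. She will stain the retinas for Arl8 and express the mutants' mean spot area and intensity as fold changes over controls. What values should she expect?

The telling detail is that her lamps never switch off, for the controls either.

Let M and C be mean spot area, or intensity, in mutants and controls under the same lighting. Her fold change is R = M/C = 1 + (M − C)/C. Thus R exceeds one only when M exceeds C, however large M becomes.

In constant darkness, the light-dependent change is absent, so R is near one. In constant bright light, controls also form clusters, closing the gap. She should therefore expect R near one again. With bright days and dark nights, M can exceed C without obvious rhabdomere loss. These relations hold whatever the mechanism, which remains unsettled. They supply no minimum brightness, so dimming may also lose the difference.

To estimate R, detect spots at least five standard deviations above the regional mean, in slices at least 1 µm apart, and divide each stack's mean by the parallel control mean.

She should keep 2,200 lux, make 12 hours of each day completely dark, and dissect on day five about six hours after lights-on, confirming intact rhabdomeres.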